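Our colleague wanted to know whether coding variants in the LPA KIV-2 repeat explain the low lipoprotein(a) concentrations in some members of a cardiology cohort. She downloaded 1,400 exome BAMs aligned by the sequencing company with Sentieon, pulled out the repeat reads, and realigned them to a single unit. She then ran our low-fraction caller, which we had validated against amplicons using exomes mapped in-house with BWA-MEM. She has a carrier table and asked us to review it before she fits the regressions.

Starting from the delivered BAMs is customary, but it lets an unvalidated alignment choose the reads. KIV-2 closely resembles neighboring kringles, and the first alignment divides reads among them. Realignment to one unit cannot retrieve those sent elsewhere, while intruders appear as low-fraction variants. Her table may therefore mislabel carriers and distort the estimated effects on lipoprotein(a).

Although Sentieon reimplements BWA-MEM, our validation does not automatically cover it. An upstream change can cost roughly twenty points of F1. The evidence is thin, and does not separate software from settings or reference.

The regressions should wait. She should obtain raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Next, she should map everything to the whole genome with our validated aligner, version, options, and reference. Only then should she repeat extraction, using strict, subtype-appropriate boundaries and retaining multimappers, followed by realignment and calling.

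She may keep the existing table only if a subset processed both ways gives matching calls. Otherwise, she should fit the models to the rebuilt one.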